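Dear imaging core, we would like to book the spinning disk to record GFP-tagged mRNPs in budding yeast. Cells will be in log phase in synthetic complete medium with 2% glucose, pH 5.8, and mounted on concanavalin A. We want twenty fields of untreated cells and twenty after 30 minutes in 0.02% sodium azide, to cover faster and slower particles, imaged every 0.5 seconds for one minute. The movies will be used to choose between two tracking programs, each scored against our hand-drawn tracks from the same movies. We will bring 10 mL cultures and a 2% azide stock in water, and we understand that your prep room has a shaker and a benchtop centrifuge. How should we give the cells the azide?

The stock is 2% and the target is 0.02%, so this is a hundredfold dilution, or 100 µL into 10 mL, giving about 3 mM azide. The movies are for ranking two tracking programs, and the treatment only has to supply some slower particles.

The treated cells will differ in more than respiration. At pH 5.8, some azide is present as hydrazoic acid, which enters cells and can acidify the cytoplasm. They will also receive a little water and spend longer in culture. Those differences would matter if the group were attributing slower motion to ATP loss. Here each program is scored against hand-drawn tracks from the same movie, so the cause of the slowing does not affect the ranking. A salt control or extra buffering would add nothing useful.

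With 2% glucose present, yeast can keep making ATP by fermentation, so the slowing may be modest. Washing into glucose-free medium with deoxyglucose would deplete energy more thoroughly, but it would add starvation and encourage particles to gather into bright granules, making the test less like their ordinary data. I see no reason to use the centrifuge for that.

Acidification could dim GFP somewhat, and azide itself may produce some granules. Both programs will face the same images, however, so this is tolerable while a person can still follow the particles. Twenty one-minute fields will also spread exposure from thirty minutes to nearly an hour, which is acceptable when a range of speeds is wanted. What could undo the treatment is rinsing the mounted cells with fresh medium, because the inhibition is largely reversible.

I would have them add 100 µL of stock directly to the 10 mL culture in its existing medium, shake at the growth temperature for thirty minutes, and mount on concanavalin A. They should use that same azide-containing medium for any rinse and for imaging, and look at the first treated movie to confirm that particles are traceable and some are slower before recording the rest. I am confident this suits the software comparison, though less sure how large the slowing will be.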